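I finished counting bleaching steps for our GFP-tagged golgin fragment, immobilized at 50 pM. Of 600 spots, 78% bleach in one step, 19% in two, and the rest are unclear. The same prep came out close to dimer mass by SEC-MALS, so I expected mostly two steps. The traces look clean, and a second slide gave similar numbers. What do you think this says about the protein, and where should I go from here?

My best bet is that the fragment is a dimer that dissociates at 50 pM. SEC-MALS typically runs at micromolar concentrations, so both results can be right. Dark GFP is the main alternative, but with a typical 70 to 80% fluorescent fraction, a stable dimer should give about 55 to 65% two-step spots. Your numbers would require only about a third of the GFPs to be visible.

1. Count a known stable GFP dimer under identical conditions. If it also gives mostly single steps, suspect prebleaching or missed steps. Focus on a neighboring field, record before opening the shutter, and lower the power.

2. Check GFP maturation in your prep by comparing absorbance at 488 and 280 nm, using the appropriate extinction coefficients.

3. Test dissociation by crosslinking at a few micromolar with BS3, confirming dimers on a gel, then diluting and counting. More two-step spots would support it. You can also compare immobilization immediately after dilution with an hour later.

If it does dissociate, mass photometry at about 5 to 50 nM may bracket the affinity. For experiments needing a stable dimer, use a longer fragment or add a GCN4 leucine zipper in register. A short coiled coil coming apart does not mean that the full-length golgin does.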